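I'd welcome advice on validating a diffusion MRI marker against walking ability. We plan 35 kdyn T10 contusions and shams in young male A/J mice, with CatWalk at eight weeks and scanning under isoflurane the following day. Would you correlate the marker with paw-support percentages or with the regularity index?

Most people would worry about anaesthetic affecting gait, but your scans come after the walking. My concern is the assumption that your stock possesses the function whose loss you want to measure. Where it is deficient from the outset, further damage may barely register. HepG2 cells, for example, have almost no RNA for the enzyme NSD1, so knocking it down probably produces mostly noise.

Orderly stepping is what your mice lack. Uninjured A/J animals have regularity near 50%, plus abnormal print position, and probably for that reason neither tracks mild contusion. A sound MRI marker could correlate poorly and be rejected.

Use the support percentages, which carry the lasting deficit in this strain. Prespecify girdle support (time on only the two forepaws or two hindpaws), with four-paw support as secondary. Average three or more uninterrupted crossings, verify in a pilot that injured mice differ from your shams, and then test the correlation two-sided, adjusting for walking speed.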